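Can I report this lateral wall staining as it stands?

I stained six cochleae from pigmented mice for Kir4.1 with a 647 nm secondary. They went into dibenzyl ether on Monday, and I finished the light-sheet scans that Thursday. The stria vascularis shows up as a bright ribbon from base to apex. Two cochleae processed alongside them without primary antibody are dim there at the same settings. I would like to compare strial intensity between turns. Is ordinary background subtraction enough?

Yes, go ahead. The time to distrust a bright stria is when the cochlea has spent more than one to two weeks in dibenzyl ether. The stria then acquires fluorescence of its own at 647 nm, and especially at 790 nm, which can outshine the antibody even though the dye remains intact. Subtracting the neighbouring tissue cannot fix that, because the glow is local.

Your samples went in on Monday and were scanned by Thursday. Three days is well inside the first week, when this background has not been seen, and your dim controls agree. You have no reason to repeat the staining or change solvent.

Outline the stria in each turn using the same anatomical criteria, take the mean intensity, and subtract the mean for the matching region in your controls. Compare turns within each cochlea, then summarise across animals. Make the usual checks for saturated pixels and for dimming with depth, since the turns lie at different distances along the light path. You can report the ribbon as Kir4.1 staining, subject to normal antibody validation.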